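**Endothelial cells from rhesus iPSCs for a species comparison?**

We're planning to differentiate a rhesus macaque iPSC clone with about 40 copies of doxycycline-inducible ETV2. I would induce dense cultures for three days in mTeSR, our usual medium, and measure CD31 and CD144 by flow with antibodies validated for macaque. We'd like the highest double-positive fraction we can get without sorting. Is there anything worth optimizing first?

Start with the induction medium. In nearly confluent human cells with high-copy ETV2, plain DMEM/F12 gives above 95% double positives, while mTeSR leaves you nearer 80%, and adding insulin to the plain medium lowers purity. That hasn't been established for macaque cells, so compare the two before changing your routine.

Seed matched Matrigel wells at 100,000–300,000 cells/cm² in mTeSR with 10 µM Y-27632. At near confluence the next day, rinse them and give half mTeSR and half plain DMEM/F12, each with 1 µg/mL doxycycline. Keep the plain arm free of serum, growth factors and insulin, which excludes Advanced DMEM/F12. Feed daily and dissociate with Accutase at 72 hours.

Record the number of live CD31+CD144+ cells as well as their percentage, because human cultures lose cells in plain medium and a percentage would hide such a loss.

If both arms are poor, look at confluence, ETV2 induction and copy number. If plain medium misses the mark and mTeSR does better, stay with mTeSR. If plain medium nears 95%, switch to it, adding wells and an expansion step as needed.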